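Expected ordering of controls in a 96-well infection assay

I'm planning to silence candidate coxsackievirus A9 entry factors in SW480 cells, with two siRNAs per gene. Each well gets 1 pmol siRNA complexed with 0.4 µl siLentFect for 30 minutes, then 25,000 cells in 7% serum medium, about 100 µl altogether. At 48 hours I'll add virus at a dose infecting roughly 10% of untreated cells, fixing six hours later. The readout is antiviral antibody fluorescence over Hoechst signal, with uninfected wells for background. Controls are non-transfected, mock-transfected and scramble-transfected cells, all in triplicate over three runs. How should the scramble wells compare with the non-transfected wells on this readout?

Let's start with what the plate reader sees. The antibody signal reflects viral antigen accumulated over about one replication cycle, and Hoechst reflects the DNA remaining in the well. After background subtraction, we have roughly antigen per cell. A scramble sequence removes no entry factor, so it can move that ratio only through side effects of transfection.

The obvious candidate is toxicity, since sick cells could make less virus and mimic receptor loss. Our 1 pmol in 100 µl is 10 nM, a modest dose, and 0.4 µl of lipid on 25,000 cells in serum is within ordinary use, although towards the generous end. If we lost, say, a fifth of the cells, antigen and Hoechst would fall together and largely cancel. To halve the ratio, we would need the survivors to be substantially impaired two days after transfection, which is unlikely under these conditions. Raw Hoechst values and the mock wells would help reveal it.

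We might also wonder whether the RNA triggers interferon, or whether the lipid changes virus uptake. Short synthetic duplexes at 10 nM are generally weak interferon inducers in epithelial lines, and most lipid uptake is over long before we add virus. Either effect should be small. With only about 10% of cells infected, we also have room to see a change in either direction, so saturation will not be creating a false match.

We should therefore expect scramble wells to read about the same as non-transfected wells, with mock wells alongside them and all three clearly above uninfected background. A slight dip, roughly 10 to 20%, would be unremarkable. The controls are suitable as planned, and scramble is the right reference for the gene-specific siRNAs, since a gene that plays no part should give that same level.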